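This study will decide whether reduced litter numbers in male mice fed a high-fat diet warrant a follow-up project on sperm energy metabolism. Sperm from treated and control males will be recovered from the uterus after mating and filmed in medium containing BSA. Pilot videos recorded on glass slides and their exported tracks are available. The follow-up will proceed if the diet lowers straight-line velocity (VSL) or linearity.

A quick comparison of the exported means could blame energy metabolism for a difference in stickiness. Around three quarters of fresh ejaculated mouse sperm attach to glass by their heads despite BSA, and their beating tails can get them counted as motile. With a fraction f attached throughout, mean VSL is approximately (1 − f) times the free-swimming VSL. Filtering the pilot tracks would leave a possibly unrepresentative minority, so the decision will rest on new recordings on a validated surface.

1. We will dip warm, clean slides and coverslips in molten 0.5–1% agarose in water, then drain and dry them.
2. Chambers will be assembled with coated faces inward and spacers of about 100 µm, rehydrated with medium at 37°C, and drained.
3. Because this coating is only a starting point, the essential step is to split fresh ejaculated samples between coated and uncoated chambers. Epididymal sperm adhere too rarely to test it.
4. An observer will score motile cells as free, intermittently attached or continuously attached. Acceptance requires roughly 10% attachment or less with flagellar activity preserved. If the film fails, we will inspect it for gaps or test poly-HEMA.
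5. All males will be filmed at the same short interval after mating and collection. Waiting for release is unsuitable, since many cells remain stuck after hours in capacitating medium and those that escape are hyperactivated.
6. We will calculate VSL and linearity, which is VSL divided by curvilinear velocity, from tracks without attachment, and compare diets using one mean per male.
7. Each male's attached fraction will be reported. If it differs by diet, we will repeat the comparison with attached tracks included.

The metabolism project will go ahead if the deficit is present among freely swimming sperm on the accepted surface.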